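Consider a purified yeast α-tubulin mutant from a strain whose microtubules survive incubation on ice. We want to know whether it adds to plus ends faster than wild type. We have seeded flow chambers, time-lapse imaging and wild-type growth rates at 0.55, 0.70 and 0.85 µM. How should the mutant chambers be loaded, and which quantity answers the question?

Subunits arrive in proportion to concentration C and leave at a roughly constant rate, giving growth v = kC − b. This holds only until assembly in solution competes, which can happen sooner for stabilizing mutants. Copying wild-type loadings may therefore fail, so first titrate pure mutant far lower.

Because k is independent of C, fitted slopes compare apparent on-rates even across disjoint ranges.

If no range exists, try the thinly tested fallback of comparing 1:1 blends with wild type at equal C. Inert mutant would leave only C/2 active, so choose totals where wild type at C/2 cannot grow. Elongation then implicates the mutant.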